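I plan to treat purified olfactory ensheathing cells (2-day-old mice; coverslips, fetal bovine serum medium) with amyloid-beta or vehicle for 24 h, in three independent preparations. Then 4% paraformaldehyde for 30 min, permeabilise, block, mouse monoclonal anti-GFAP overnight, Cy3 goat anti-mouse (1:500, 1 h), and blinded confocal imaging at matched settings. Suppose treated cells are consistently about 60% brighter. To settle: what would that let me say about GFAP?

Let's work backwards from the brightness. We are measuring Cy3 on a secondary antibody, so we need to ask whether anything besides anti-GFAP binding could raise it by 60% in treated cells.

We have a mouse primary on mouse material, so we might worry that the secondary will detect endogenous immunoglobulin. That matters in tissue containing blood and interstitial IgG. Here we have purified, washed glia that make no antibody, growing in fetal bovine serum, which contains little IgG and none from mice. Background would have to rise by more than half of the entire control signal, specifically with treatment, and we have no plausible source for that. Amyloid deposits can be sticky, but they would tend to give patches that we could distinguish from intracellular filaments. A coverslip without primary antibody from each condition would confirm that background is low.

Then we should consider shape. If treated cells retract, the same GFAP occupies less area and each pixel gets brighter. To explain the whole effect, the projected area would have to shrink by roughly 40%, which we would readily see in the images. Some shape change is possible, but nothing given suggests that much. Summing background-subtracted, unsaturated signal through each whole cell separates a gain in signal from simple compaction. Fixation and staining are shared between the groups, and the imaging settings are matched.

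So we could say that 24 hours of amyloid-beta increases GFAP immunoreactivity by about 60% relative to vehicle in these neonatal olfactory ensheathing cultures, consistently across three preparations. The likeliest reading is more GFAP protein, compatible with a reactive glial response. We would report the 60% as a change in staining, since filament organisation and epitope access also affect antibody binding. An immunoblot would be the next step if we wanted the fold change in protein itself.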